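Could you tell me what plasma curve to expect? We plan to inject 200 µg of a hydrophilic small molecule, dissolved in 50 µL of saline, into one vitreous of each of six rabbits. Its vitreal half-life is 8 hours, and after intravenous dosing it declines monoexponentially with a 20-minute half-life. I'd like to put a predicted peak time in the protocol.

Your figures describe how fast drug leaves two places, but neither times the journey between them. Whenever material lingers on its way from a source to a sampling site, it arrives later and more spread out than its departure suggests.

Feeding your vitreal loss straight into plasma predicts a peak before 2 hours. Yet drug leaving the vitreous can be held up, probably in an intermediate stage nearly as slow as vitreal elimination itself. You would then see a lower, broad peak at around 10–24 hours, despite the rapid clearance. Results differ between labs, and some drugs do peak early, so you'll have to check yours.

Put both predictions in the protocol. Simulate direct transfer, then add a transit compartment, starting its exit rate at the vitreal rate and varying it threefold each way. Sample at 0.5, 1, 2, 4, 8, 12, 16, 24, 36 and 48 hours. Afterwards, fit the transit rate to those plasma data with the vitreal and intravenous rates fixed, and see which model follows the rise, peak and tail.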